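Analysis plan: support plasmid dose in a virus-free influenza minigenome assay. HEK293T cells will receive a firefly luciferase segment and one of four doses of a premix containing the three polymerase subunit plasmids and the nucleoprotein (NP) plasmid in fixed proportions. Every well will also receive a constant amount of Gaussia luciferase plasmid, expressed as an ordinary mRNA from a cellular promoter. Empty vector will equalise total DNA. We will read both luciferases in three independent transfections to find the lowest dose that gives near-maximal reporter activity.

We will use the usual firefly/Gaussia normalisation. Such a ratio can mislead when both reporters are viral-like segments competing for the same proteins, particularly if polymerase is raised without NP. Raw expression can then fall, most of all for the longer segment, while the normalised balance appears to improve.

Here Gaussia is transcribed by the cell and does not use the viral polymerase, so it can serve as a transfection control. There is only one segment, and NP rises in step with polymerase. We therefore need neither single-reporter comparisons nor a competition index.

1. Subtract the background for each luciferase, and confirm that readings lie within the instrument's linear range.
2. Make the routine check that Gaussia shows no systematic trend with premix dose.
3. Divide firefly by Gaussia in each well, and average the technical replicates within each transfection.
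4. Plot normalised activity against dose, showing each independent transfection.

We will choose the lowest dose at which activity has levelled off. If activity is still climbing at the highest dose, we will report that no plateau was reached.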